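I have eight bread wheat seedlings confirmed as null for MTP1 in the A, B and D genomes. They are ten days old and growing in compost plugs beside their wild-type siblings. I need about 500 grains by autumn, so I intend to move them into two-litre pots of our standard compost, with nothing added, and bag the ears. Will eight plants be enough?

Grain set depends on how much zinc reaches the flowers. Wheat nodes normally retain the surplus, but without MTP1 even plain compost can poison anthers and carpels. Expect empty ears however many plants you pot. Soil with half the zinc still gives no selfed seed.

Wash every trace of compost off the roots now, and transplant both genotypes into equal volumes of sand and perlite.

Feed three times weekly until maturity with just 0.005 µM ZnSO₄, plus 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES, pH 5.8.

Just before anthesis, check that pollen turns black in iodine. If it does not, measure anther zinc before altering the feed.

Seed set should match the siblings, although the evidence rests on few plants of one cultivar. Keep relatives with one working allele as a fertile backup.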